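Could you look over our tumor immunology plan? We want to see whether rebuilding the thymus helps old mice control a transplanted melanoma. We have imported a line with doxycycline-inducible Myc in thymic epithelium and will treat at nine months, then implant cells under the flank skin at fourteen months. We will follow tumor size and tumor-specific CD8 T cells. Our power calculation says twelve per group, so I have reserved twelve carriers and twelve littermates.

Reserve at least 36 carriers, with more for bad luck, deaths and calibration. Expect only about a third to rebuild the thymus, and don't count on the reporter to identify them, because nonresponders express it equally well. Averaging over all carriers would cut your effect to about a third and demand eight or nine times the animals. The rate is a rough guide from one model, so check it in your colony.

First, measure thymic volume by ultrasound in tumor-free young, old and induced mice, and regress their thymic cell counts on it. Set a threshold, for instance the volume matching 1.5 times the old controls' mean count, and confirm it in a few more animals.

Just before implantation, scan everyone and lock in four groups: enlarged carriers, unenlarged carriers, doxycycline-fed littermates and young controls. Compare the enlarged mice with both other old groups, check their starting health, and also give the response fraction and the all-carrier result.

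Finally, count naive T cells in the draining nodes. Flank tumors drain to inguinal nodes, where recovery may be minimal.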